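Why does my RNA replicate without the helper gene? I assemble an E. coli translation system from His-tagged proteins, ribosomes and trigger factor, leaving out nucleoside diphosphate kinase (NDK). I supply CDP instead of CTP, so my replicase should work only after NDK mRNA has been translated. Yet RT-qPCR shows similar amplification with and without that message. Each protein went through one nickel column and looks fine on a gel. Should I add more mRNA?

More mRNA won't help if host NDK is already making enough CTP. A 0.1% impurity in a micromolar component gives nanomolar enzyme, which your gel will miss.

First, drop trigger factor. Its preparations can keep high NDK activity through repurification that cleans other proteins, and translation does not require it.

Pass each remaining tagged protein through two successive affinity columns, starting with high-salt, nonionic detergent washes. Wash the ribosomes twice in magnesium-containing buffer with 0.33 M KCl and 1% Triton X-100, pelleting at 150,000 g for two hours at 4°C, then exchange them into low-salt buffer.

Before and after cleaning, incubate each component at twice its working concentration with 2.5 mM ADP and 1.25 mM CTP in magnesium-containing buffer for two hours at 37°C. Measure ATP, including a control without CTP to reveal myokinase. Compare the assembled mixture with a blank and NDK standards, then repeat your mRNA comparison.

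Yield may fall, so save some old mixture for expression checks. This advice rests on one laboratory's preparations, so let your assay guide you.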